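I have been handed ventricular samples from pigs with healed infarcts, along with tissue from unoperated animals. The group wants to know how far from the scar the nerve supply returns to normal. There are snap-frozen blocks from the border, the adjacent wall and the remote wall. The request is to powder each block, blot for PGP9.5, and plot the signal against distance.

What catches my eye is that these blocks are mostly muscle, some of it beside a scar. Cardiomyocytes express PGP9.5, which is UCHL1. In mice they provide something like three quarters of it before injury and produce the increase afterward, even far from the infarct. My curve could therefore peak exactly where nerves have been lost.

I don't know the share in pigs, and even the mouse figure is tentative. I would need denervated pig tissue to check it, so I cannot trust bands from the unoperated animals as nerve measurements either.

I'll keep the blocks intact and cryosection and post-fix a spare piece to see whether fibers survived. Then I'll co-stain PGP9.5, troponin T and tyrosine hydroxylase at matched depths and orientations. With thresholds set against myocytes in every group, I'll measure only fibers outside those cells. Fiber area divided by myocardial area, averaged per pig at each location and divided by the matching control mean, goes on the plot. I'll also check that tyrosine hydroxylase agrees and measure myocyte size, since hypertrophy alone lowers density.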